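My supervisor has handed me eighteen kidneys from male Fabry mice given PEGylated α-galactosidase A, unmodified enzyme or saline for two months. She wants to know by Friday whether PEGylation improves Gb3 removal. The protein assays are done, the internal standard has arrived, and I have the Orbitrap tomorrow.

Above all, I must split Gb3 by hydroxylation and rank the enzymes on the non-hydroxylated sum. Species with one or two extra hydroxyls should scarcely move, so even excellent enzyme could leave half the total and bury any PEG advantage.

I'll acquire all three classes, total each per mouse after normalization, and calculate the PEGylated/unmodified geometric mean ratio for the responsive class, with its confidence interval. I'll show each hydroxylated class against saline too. Their resistance is thinly documented, and if PEGylated enzyme lowers them, she will want to know.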